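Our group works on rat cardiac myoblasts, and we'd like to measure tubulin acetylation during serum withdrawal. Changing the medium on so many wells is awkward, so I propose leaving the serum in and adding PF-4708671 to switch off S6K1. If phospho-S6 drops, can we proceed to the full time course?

That drop would show inhibition without showing that you had reproduced starvation. Serum deprivation raises tubulin acetylation in mouse fibroblasts, yet PF-4708671 lowers it in unstressed PC3 cells while suppressing phospho-S6. The drug's effect on acetylation isn't established in myoblasts.

Try real serum withdrawal first. Beside it, test the drug, initially at 10 µM for 3 hours and adjusted as needed, giving each its matched control. Measure phospho-S6 and acetylated over total tubulin. Should both reduce phospho-S6 but disagree on acetylation, do the medium changes for your time course.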